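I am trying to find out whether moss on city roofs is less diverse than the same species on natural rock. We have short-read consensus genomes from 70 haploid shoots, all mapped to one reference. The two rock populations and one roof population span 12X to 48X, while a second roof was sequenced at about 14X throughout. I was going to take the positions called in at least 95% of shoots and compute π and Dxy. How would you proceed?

Drop the 95% rule and choose shoots by depth. Low depth makes genomes look alike, which could create the very roof effect you are seeking. Your rule could disguise this by preferentially deleting variable positions, since those most often lack calls.

After masking unreliable bases shoot by shoot, score each pair as mismatches over all positions called in both. Plot each shoot's depth against its distance from the reference and from a fixed panel about equally related to your four populations. Find where distance stops climbing, and use shoots beyond that depth, gaps and all. Their mean distances within and between populations give π and Dxy. I cannot give you a tested cutoff for moss, so let the plot decide.

The second roof will probably fall short. Report its π divided by the π of roughly 14X shoots from one well-sampled rock population, across the same regions.

Finally, check the retained shoots for a lingering slope. If it rivals the habitat contrast, fit a curve f and scale distances by f(standard depth)/f(observed depth).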